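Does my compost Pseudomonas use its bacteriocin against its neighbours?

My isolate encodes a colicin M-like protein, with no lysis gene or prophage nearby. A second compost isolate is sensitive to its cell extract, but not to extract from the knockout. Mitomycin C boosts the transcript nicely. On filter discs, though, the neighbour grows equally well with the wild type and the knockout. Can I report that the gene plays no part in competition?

Not yet, because induction may leave the protein trapped inside the producers. Try releasing it by drying. Grow both mixtures on discs for 16 hours, then dry them for 4 hours over saturated MgCl₂ (about 33% humidity). Move them, unrinsed, to fresh plates and count 48 hours after spotting, since suppression emerges during regrowth. Calculate log10(neighbour CFU with knockout / neighbour CFU with wild type) separately for dried and undried discs. The approach comes from syringacin M and may not transfer, so check whether your score turns positive only with drying.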